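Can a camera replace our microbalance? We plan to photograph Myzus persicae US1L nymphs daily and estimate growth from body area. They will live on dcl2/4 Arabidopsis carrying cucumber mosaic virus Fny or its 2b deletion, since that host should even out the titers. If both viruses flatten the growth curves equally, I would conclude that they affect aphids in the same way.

A camera shares the balance's blind spot. Both viruses slow growth on dcl2/4, but only the deletion virus deters feeding as normal infection does. With intact virus there, aphids feed at least as much as controls and fail to recover, which suggests toxicity.

Keep the imaging, but grow Col-0 and dcl2/4 together, each with mock, intact and deletion treatments, and verify titers. Record phloem ingestion with electrical penetration graphs, and keep photographing nymphs after moving them to healthy Col-0. Compare each group with its own genotype's mocks, then judge its mechanism against intact virus in Col-0.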